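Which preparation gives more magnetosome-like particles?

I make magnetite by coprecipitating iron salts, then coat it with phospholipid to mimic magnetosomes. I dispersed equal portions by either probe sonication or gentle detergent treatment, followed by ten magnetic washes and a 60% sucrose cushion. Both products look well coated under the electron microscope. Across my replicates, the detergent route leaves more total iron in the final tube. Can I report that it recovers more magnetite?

Yes, report the higher recovery, along with the variation among your replicates. Multiply each blank-corrected iron concentration by its final volume, then divide by the iron in the starting portion. If you want a mineral mass as well, multiply the iron mass by 1.38, stating that this assumes the cores are magnetite and excludes the lipid. Make sure that both products dissolve fully in the acid digest.

A gentle treatment beating sonication would deserve a second look if you were extracting real magnetosomes from bacteria. Gentle lysis can leave cells intact, and those cells can travel with the particles through magnets and sucrose. Because they hold unreleased crystals and a good deal of other iron, worse lysis can produce a higher reading.

Your particles were precipitated from salts, so there were never any cells to carry over, and your washes remove leftover dissolved iron. You have no need for cell counts or a lysis adjustment. Provided that the gap is larger than your measurement uncertainty, the straightforward conclusion stands, and the detergent route recovers more.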